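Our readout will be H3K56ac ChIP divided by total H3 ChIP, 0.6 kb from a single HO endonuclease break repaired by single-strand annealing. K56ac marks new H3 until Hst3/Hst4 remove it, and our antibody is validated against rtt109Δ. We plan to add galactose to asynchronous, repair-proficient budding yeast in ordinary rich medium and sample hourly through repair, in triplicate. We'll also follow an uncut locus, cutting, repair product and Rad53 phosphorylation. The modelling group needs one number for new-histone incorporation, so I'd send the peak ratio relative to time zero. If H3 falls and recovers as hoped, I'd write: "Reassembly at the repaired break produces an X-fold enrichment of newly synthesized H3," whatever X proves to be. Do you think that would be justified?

What does that ratio actually count? It tracks the share of H3 at the site carrying K56ac at that moment. The rtt109Δ validation covers specificity, and dividing by H3 allows for nucleosome loss. I'd also check the medium, since glucose would repress HO induction, though your cutting assay would reveal that failure.

But acetylated and new are only interchangeable if the mark has a steady lifetime. At time zero, your signal comes largely from whichever cells are in or just past S phase, so the cell-cycle mix sets the baseline. Then the break arrests cells in G2/M, where Hst3 and Hst4 normally erase the mark. New H3 could arrive and be deacetylated between hourly samples. Pulling the other way, checkpoint signalling promotes Hst3 degradation, so the mark could persist longer without any extra deposition.

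Then the cells repair, switch Rad53 off and resume cycling, probably in partial synchrony. Their next S phase loads K56ac across the genome, including your site. That could well be your peak, and it would follow the fall and recovery of H3 just as you hope.

Does the uncut locus rescue it? It would reveal a global wave, and an excess at the break would support a local effect. But dividing by it gives you a comparison with another shifting baseline, and cannot recover marks already erased. Rad53 and the repair product give timing, but no conversion from acetylation to incorporation. Even holding cells in nocodazole would remove only the replication problem. So identical reassembly could give quite different values of X, and the modellers would treat X as a property of repair.

I wouldn't write that sentence or send that number as incorporation. Run the time course and report it as K56ac per H3 at the break relative to the uncut locus, at each time point. Tell the modellers that incorporation remains unmeasured, because their number needs a permanent label, such as inducible tagged H3, in cells kept from re-entering S phase.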